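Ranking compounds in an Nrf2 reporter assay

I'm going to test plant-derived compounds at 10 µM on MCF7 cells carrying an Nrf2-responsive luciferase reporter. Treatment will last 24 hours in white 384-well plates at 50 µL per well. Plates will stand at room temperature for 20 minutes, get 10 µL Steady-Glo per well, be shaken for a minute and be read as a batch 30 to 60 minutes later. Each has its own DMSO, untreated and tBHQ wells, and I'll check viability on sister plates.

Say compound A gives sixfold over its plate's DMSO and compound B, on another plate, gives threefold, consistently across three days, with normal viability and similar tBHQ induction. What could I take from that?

Let's write each result as compound light divided by DMSO light on the same plate, and ask what fails to cancel. Our two plates could be read half an hour apart, but Steady-Glo normally has a half-life of several hours, so we would expect a loss of roughly 10% or less. Each plate's DMSO wells fade along with its compound wells, which removes that loss from the ratio. Only the few minutes needed to read one plate remain, far too little to create a twofold difference.

Next, we're adding 10 µL of reagent to 50 µL, well below the standard equal volume. That may reduce lysis or brightness and alter the decay, but the numerator and denominator get the same treatment. To explain our ranking, it would have to distort induction twofold between plates on three separate days. Similar tBHQ induction on both plates argues strongly against that.

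What the DMSO wells don't share is the compound itself. Some plant polyphenols inhibit or stabilise firefly luciferase, and neither tBHQ nor viability would show this. It would have to double A's signal relative to B's to erase the gap. That is possible for particular structures, but nothing given points to it, and a constitutive luciferase control would be a sensible part of following up the hits.

We can take both compounds as reproducible activators of the reporter, with A giving about twice B's fold induction at 10 µM and 24 hours, without evident toxicity. The ranking holds across plates and needs no correction for reading time. We would prioritise A, and use concentration-response curves and an endogenous target such as NQO1 to go on to claims about potency or the native Nrf2 pathway.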